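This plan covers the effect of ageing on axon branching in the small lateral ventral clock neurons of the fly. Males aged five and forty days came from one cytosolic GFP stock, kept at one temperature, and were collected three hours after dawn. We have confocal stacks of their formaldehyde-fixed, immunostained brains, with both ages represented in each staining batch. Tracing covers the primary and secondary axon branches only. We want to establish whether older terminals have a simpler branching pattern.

A standard Sholl analysis of the fixed material will answer this question. Unfixed, freshly dissected brains are needed when the measurement includes the fine filopodia on these neurons' boutons, which disappear on fixation despite good overall preservation. Our traces contain only primary and secondary branches, so that loss does not enter the measurement.

The analysis will proceed as follows.

1. A colleague will replace file names with random codes so that the tracer cannot identify age.
2. The tracer will check the voxel calibration and reject terminals that are torn, crushed, cut off by the stack boundary or too faint to follow. Exclusions will later be reported by age.
3. Primary and secondary branches will be traced in three dimensions, starting at the first branch point of the dorsal terminal and applying one written rule for branch order.
4. Concentric spheres will be centred on that point at 10 µm intervals until they enclose the whole arbor. Crossings between the trace and each sphere will be counted.
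5. Crossings will be summed for each terminal. Left and right totals will be averaged where both are available, making the brain the unit of replication.
6. After decoding, we will fit a linear model of total crossings with age and staining batch as predictors, and inspect its residuals.
7. We will report the age difference with a confidence interval, show every brain's value, and plot crossings against radius to locate any change.

Temperature and membrane-targeted labels may themselves affect terminal remodelling. These flies share a temperature and a cytosolic label, and were collected at the same time of day, so no adjustment for those factors is planned. The conclusion will concern gross branching complexity at that hour, and no further imaging is required.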